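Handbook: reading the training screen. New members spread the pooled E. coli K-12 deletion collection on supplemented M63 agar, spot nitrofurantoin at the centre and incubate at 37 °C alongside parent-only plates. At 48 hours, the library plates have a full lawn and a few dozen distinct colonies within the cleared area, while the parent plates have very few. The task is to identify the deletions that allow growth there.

A hasty reading would miss resistant mutants if they were still too small to see. That happens with sulfonamides, where partly inhibited colonies can need about a week. Nitrofurantoin is not a sulfonamide, and its colonies are already visible, so the ordinary 48-hour reading is appropriate.

1. Photograph and score the plates now. Under these conditions, resistant colonies for other drug classes generally appear within two days, so there is no reason to hold them for a week.

2. Compare the library counts with the parent counts. Controls of the same age show the background from spontaneous mutation or fading inhibition.

3. Sequence up to about 48 colonies per plate. Call a gene only when at least two separate colonies carry its deletion, because a single colony may be a chance mutant.

4. Mix each candidate 1:500 with its parent, repeat the 48-hour assay and test four colonies from inside the zone. Finding the mutant three or four times is strong confirmation, since it began as a small minority.

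5. Report the confirmed genes without claiming a complete list. Very small effects and essential genes can escape this screen.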